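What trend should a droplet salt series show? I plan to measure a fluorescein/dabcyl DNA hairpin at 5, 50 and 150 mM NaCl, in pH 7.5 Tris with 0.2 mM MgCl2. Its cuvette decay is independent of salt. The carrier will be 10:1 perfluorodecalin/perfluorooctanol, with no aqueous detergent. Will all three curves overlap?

**Best answer:** Your expectation comes from a sample with very little surface for its volume. Break a solution into tiny portions and interactions at the edge can show up in the signal, with their own dependence on the solution's composition.

So don't expect overlap. In this carrier the low-salt curves depart from the cuvette decay, probably because of the oil interface, and could pass for salt-dependent folding. Whether they run fast or slow needs measuring. You might reason that salt screens repulsion and encourages sticking, making 5 mM the safest, but that gives the wrong trend. The actual mechanism is unresolved.

The distortion disappears as salt rises, so use 150 mM NaCl as your starting condition, in every aqueous stream. Check it against a cuvette in identical buffer, looking for amplitude fractions within about 0.03 and lifetimes within 10–20%. Go higher if they disagree.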